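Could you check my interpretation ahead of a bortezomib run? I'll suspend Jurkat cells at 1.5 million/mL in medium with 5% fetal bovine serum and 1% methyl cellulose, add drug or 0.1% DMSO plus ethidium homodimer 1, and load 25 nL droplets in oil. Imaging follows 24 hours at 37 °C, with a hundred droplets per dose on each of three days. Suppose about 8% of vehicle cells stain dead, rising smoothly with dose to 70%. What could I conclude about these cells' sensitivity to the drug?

I start with what a dye-exclusion dose response normally relies on: cells that are healthy in bulk medium, can be counted individually and keep their membranes intact until they die. Jurkat cells grow in suspension, so a droplet deprives them of no attachment signal. At 1.5 million/mL, I get about 38 cells per droplet, with the same medium per cell as in a fairly dense flask. That should be manageable for a day.

The main departure is the methyl cellulose, and I wonder whether it could stress the cells or slow their growth enough to change their response. It is an uncharged polymer that stays outside cells, contributes almost nothing to osmolarity at 1%, and is routinely used at about this concentration to grow blood cell colonies. It is also present at every dose, and 8% vehicle death leaves little room for toxicity. Subtle slowing of growth could shift the curve a little, but explaining 70% death would require a strong interaction with bortezomib, for which I see no likely mechanism.

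Bulk assays also assume that the added concentration is what the cells experience. Here, some drug could be lost to the oil, or depleted by proteasome binding at low nanomolar doses. That might move the apparent potency modestly, so I would quote nominal concentrations. It would weaken killing, though, so it cannot account for the response you see.

I would conclude that bortezomib kills these Jurkat cells in a dose-dependent way over 24 hours. Correcting for background, the top dose kills (70 − 8)/(100 − 8), or about 67%. The dose giving about 54% stained cells is your background-corrected LC50 under these conditions. I wouldn't call the remaining 30% resistant, because membrane failure lags behind commitment to apoptosis and the curve may not have reached its plateau.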